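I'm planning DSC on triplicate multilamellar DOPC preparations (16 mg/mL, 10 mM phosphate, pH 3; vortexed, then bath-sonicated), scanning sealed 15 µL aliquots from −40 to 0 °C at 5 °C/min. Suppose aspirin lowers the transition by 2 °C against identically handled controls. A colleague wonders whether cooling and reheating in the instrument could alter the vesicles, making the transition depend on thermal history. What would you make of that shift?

The obvious reading is that aspirin favours the fluid phase over the gel. At pH 3 it is mostly uncharged, so it can enter the bilayer and disturb packing, lowering DOPC's transition from its usual position near −17 °C.

Could thermal history produce that instead? Cooling to −40 °C freezes the bulk water, which partly dehydrates the bilayers and can rearrange the vesicles. That, along with scan lag, can affect the absolute transition temperature. But your controls freeze and reheat under the same programme, with the same volume and buffer, so those effects are shared. Both sets will already contain ice when the heating scan starts, and chain melting depends mainly on local lipid packing, with little sensitivity to the size of multilamellar vesicles. I'd expect replicate scatter of roughly a few tenths of a degree, well below your shift.

So the obvious reading holds. Compare matching heating scans and report the difference with its spread across preparations: under these conditions, aspirin lowers the transition by 2 °C, destabilising the gel relative to the fluid phase.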